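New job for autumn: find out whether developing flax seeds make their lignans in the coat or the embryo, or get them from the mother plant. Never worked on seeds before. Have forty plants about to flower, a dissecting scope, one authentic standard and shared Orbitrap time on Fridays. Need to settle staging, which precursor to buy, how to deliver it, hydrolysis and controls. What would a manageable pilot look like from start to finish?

I'd feed labeled phenylalanine to intact seeds, dissecting at harvest, and to isolated coats and embryos, and measure incorporation into secoisolariciresinol diglucoside (SDG), which I assume is your standard. The coat is the likeliest source.

Tag flowers daily. First, dissect seeds at 10, 15, 20 and 25 days after flowering, and choose the stage when SDG rises fastest. Endosperm clings to the coat, so record where it goes.

Buy ring-13C6 phenylalanine. Incubate ten seeds or their tissues per replicate, using four plants, in half-strength MS with 3% sucrose, pH 5.8, and 0.5 mM label. Shake gently for 6 and 24 hours, then rinse, dissect the intact seeds and freeze. Include unlabeled, time-zero and heat-killed controls. Also stand capsule-bearing stems in label for 48 hours, then dissect.

Extract in 70% methanol, saving some to check that labeled phenylalanine reached each tissue. SDG is stored in ester-linked oligomers, so hydrolyze with 0.1 M NaOH for an hour at 40 °C, then neutralize, checking recovery with spiked standard. Bank samples for Fridays and run C18 in negative mode, looking for m/z 685.27 and its +6 and +12 forms.

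In intact seeds, the source should tend to label first. Labeling in an isolated tissue shows it can make SDG, but a negative may reflect damage or leakage. Check for labeled ferulate as a sign of activity, and distrust the negative if unlabeled SDG has fallen since time zero. Stem feeding cannot prove import, because phenylalanine travels too. If only that treatment works, look for labeled lignans in the pedicels next.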